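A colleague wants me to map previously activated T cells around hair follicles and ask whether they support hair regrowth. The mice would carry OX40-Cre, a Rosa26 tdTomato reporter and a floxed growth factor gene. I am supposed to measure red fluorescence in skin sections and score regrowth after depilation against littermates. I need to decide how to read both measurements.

I can't equate red with T cells here, because OX40-Cre recombines Rosa26 reporters in the follicles and epidermis of healthy adults. Those cells might pass through a phase of making OX40, or the knock-in might express Cre where the native gene is silent, and I have no grounds to prefer either account. A negative OX40 stain wouldn't clear them. I'll count only red cells that also stain for CD3.

The larger worry is that follicles could lose the growth factor themselves, making poor regrowth look like a T cell defect. I'll isolate keratinocytes, T cells and B cells by sorting from healthy mutants and Cre-negative littermates, then run quantitative PCR for deleted and intact alleles. Deletion in B cells or those littermates would hint at germline recombination, whereas an ear band alone could just be epidermis.

If the skin's non-T cells are spared, I'll score intact mice. If keratinocytes are deleted, I'll try mutant marrow in irradiated Cre-negative hosts, with control and reverse grafts, before crediting regrowth to any immune cell.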